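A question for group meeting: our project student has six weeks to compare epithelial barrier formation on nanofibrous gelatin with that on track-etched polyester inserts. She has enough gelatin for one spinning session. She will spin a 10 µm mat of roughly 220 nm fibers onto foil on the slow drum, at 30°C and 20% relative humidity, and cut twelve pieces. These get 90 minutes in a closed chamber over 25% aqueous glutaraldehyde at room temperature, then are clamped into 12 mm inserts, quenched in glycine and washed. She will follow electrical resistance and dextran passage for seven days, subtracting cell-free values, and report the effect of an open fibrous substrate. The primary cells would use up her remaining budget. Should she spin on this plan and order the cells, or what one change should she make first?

Glutaraldehyde toxicity is my first thought, but the glycine quench and washes address that. Gelatin could bind dextran or add resistance, and the clamps could leak, but cell-free inserts should reveal those. The foil offers only an inert backing during a vapor treatment, and warm, dry spinning should give distinct fibers.

But will they stay distinct? The dish that supplies glutaraldehyde is three quarters water, and water is the more volatile component. In a closed chamber it should drive the humidity to roughly 90% or more. Gelatin spun at 20% humidity will take up that water and soften, and 220 nm fibers will do so very quickly, while crosslinks need time to accumulate. Touching fibers could flow together, and the glutaraldehyde would then fix them that way. With only 10 µm of thickness, I can't count on a protected interior.

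Would she notice? A partly fused sheet could clamp well, support cells and give convincing barrier curves. Hydrated gelatin passes ions, so its blank resistance might look ordinary, and subtracting blanks cannot undo a change in the surface the cells grew on. She could end up attributing to open fibers the behavior of a film. I can't be sure how much fusion would occur, but all twelve pieces would share it and she cannot spin again. Shortening the exposure only risks a mat that dissolves in medium.

I'm fairly confident she should change the crosslinking step. She should spin as planned, then replace the aqueous vapor with glutaraldehyde diluted into absolute ethanol, starting at about 0.5% overnight, since ethanol keeps gelatin from swelling much while it reacts. She should try this on an offcut first, quench it, soak it for two days in medium at 37°C, and examine it by electron microscopy after critical point drying. Once that shows open pores, she can treat the twelve pieces and order the cells.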